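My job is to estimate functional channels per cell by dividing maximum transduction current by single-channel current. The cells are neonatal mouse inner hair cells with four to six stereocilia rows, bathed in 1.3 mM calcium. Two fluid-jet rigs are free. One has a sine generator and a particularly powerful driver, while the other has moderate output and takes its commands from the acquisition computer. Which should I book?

The division assumes that every channel opens. More power looks like the way to ensure that, but it helps only if the specimen holds together until its least responsive parts have joined in. Otherwise the response stops rising while some capacity remains unused.

Bundles with extra rows can behave like this. They can move poorly in the jet, probably leaving some rows barely stimulated, and a harder sinusoid can separate the rows and destroy transduction. I'd undercount channels at either extreme, and might wrongly decide that the extra stereocilia contribute nothing.

What can recover current in these bundles is an excitatory offset, so I want the computer-driven rig. I'll program two identical bursts, initially five cycles at 50 Hz, with a 100 ms step toward the tallest row between them. In each cell I'll raise the sinusoid until the current levels off, staying below drives that split pilot bundles. Then I'll add the step at a quarter of peak drive and enlarge it cautiously until the second response stops growing.

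If the second response divided by the first exceeds one, and doesn't without the step, the sinusoid was probably missing current. The largest reproducible current goes into my calculation, and I'll report the channel count as a minimum.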